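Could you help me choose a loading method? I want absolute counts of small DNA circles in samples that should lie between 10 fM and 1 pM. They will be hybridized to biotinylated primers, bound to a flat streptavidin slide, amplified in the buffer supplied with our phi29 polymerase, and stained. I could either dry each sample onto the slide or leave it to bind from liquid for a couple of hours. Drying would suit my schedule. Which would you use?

A quick count after either loading method could misstate how many circles are on the slide. In ordinary buffer, the products can spread into faint shapes with several maxima, so some disappear into the background and others are scored as multiple molecules. Bind from liquid, since drying recovers far fewer circles, but above all amplify with 15% PEG 4000. It can give close to one bright, round spot per circle captured.

1. **Bind the circles.** Allow two hours at 37 °C in 40 µl of 5 mM Tris (pH 7.5), 0.5 mM EDTA, 0.05% Tween 20 and 1 M NaCl. Even this can lose around half, so keep what you draw off.
2. **Grow the products.** Add 40 µl of phi29 buffer with 15% PEG 4000, 0.25 mM dNTPs and 8 units of polymerase, and give it two hours at 37 °C. Do not add compaction oligonucleotides, which shrink products but can leave you with far fewer spots.
3. **Test your own materials on the first slide.** The spreading and the 15% optimum are known for a particular coating and reaction mix, and yours may behave differently. Run about 100 fM circles in two wells with PEG and two without, plus a no-circle blank. Image and analyse them identically, and study the raw pictures. If PEG improves things, try 10% to 20%. If everything looks bad, investigate ligation, capture, enzyme and coating.
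4. **Stain and count.** Your samples sit inside the working range of roughly 1 fM to 10 pM, at the top of which spots begin to run together.
5. **Calibrate.** For a series of dilutions, measure input and unbound circles by digital PCR across the ligation junction, and compare their difference with total spots. A linear response can still conceal a fixed shortfall. Calibrate ligation separately if you need to work back to the starting molecules.

Use liquid capture with PEG from the first run, and call the counts absolute only after that calibration.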